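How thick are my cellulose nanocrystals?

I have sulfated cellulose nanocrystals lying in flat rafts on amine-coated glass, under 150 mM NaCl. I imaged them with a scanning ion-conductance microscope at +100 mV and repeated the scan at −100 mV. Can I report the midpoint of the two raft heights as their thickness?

A pipette stands furthest off uncharged surfaces and approaches closer as charge grows in either direction. Reversing voltage roughly mirrors that response, so the midpoint still puts the more strongly charged material too low. The difference, h(−100) − h(+100), instead follows raft-minus-glass charge almost linearly. For thickness, measure where one raft overlaps another with identical surface charge, or use AFM at about 100 pN. You can also subtract simulated raft-minus-glass standoffs, but that estimate has support only from lipids on mica, so verify it by AFM on your cellulose.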